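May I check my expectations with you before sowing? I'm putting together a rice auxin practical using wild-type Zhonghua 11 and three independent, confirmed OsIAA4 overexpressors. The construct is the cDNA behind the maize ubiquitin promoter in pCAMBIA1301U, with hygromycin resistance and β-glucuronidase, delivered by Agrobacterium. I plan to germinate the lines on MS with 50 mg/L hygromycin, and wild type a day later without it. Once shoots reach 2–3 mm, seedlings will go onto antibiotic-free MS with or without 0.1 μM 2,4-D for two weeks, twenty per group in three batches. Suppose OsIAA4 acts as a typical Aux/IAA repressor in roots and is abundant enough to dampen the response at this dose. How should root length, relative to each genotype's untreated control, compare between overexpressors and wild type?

I picture an overexpressor seed taking up water and hygromycin together. Its resistance enzyme inactivates the antibiotic, but it may still germinate a little slowly, which the wild type's later sowing roughly accommodates. Transferring at the same shoot length then matches their stages. Could lingering stress pass for auxin resistance? It would have to stunt the untreated roots so badly that 2,4-D had little growth left to inhibit. That seems unlikely after a few days' exposure in resistant seedlings, followed by two antibiotic-free weeks. Each line's own control shares that history, so a modest setback largely divides out.

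Next I follow the root onto 2,4-D. Within minutes, auxin perception speeds the destruction of Aux/IAA proteins, so I wonder whether the extra OsIAA4 would simply vanish. The ubiquitin promoter keeps replacing it, however, and you have stipulated that enough remains to dampen the response. Meanwhile, 2,4-D persists well in the medium, and 0.1 μM should inhibit wild-type elongation while leaving room to see partial resistance.

I therefore expect the overexpressors to retain a greater percentage of their untreated root length than Zhonghua 11 does. Wild-type roots should be clearly shortened, while all three lines should be less inhibited, probably to differing degrees according to expression. They need not be fully resistant or longer in absolute terms, since OsIAA4 may also alter untreated growth. I would sow as planned and compare those treated-to-untreated ratios.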